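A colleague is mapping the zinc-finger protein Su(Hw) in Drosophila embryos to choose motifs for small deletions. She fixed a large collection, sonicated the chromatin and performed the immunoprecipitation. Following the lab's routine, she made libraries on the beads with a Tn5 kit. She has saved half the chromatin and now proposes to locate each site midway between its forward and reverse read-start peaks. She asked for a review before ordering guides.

These libraries suit finding enriched regions, but her midpoints would be unreliable. Tagmentation leaves both strands' 5′ ends on both sides of the protein and can favor long fragments. She should repeat the ChIP with the saved chromatin, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters. This preserves the sonicated ends that bracket each site, making her midpoint calculation meaningful. Meanwhile, she can use fragment-coverage summits from the existing data. No general figure exists for the added error, so she should measure it against strong, isolated motifs.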